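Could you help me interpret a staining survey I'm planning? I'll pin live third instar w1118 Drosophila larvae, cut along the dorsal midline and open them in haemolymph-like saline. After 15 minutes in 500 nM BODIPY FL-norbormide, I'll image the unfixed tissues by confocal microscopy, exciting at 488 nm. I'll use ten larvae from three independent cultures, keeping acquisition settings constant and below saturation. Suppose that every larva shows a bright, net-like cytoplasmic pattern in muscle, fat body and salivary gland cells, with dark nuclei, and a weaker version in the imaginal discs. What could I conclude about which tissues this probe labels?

You could conclude that the probe enters and labels muscle, fat body, salivary gland and imaginal disc cells in live preparations. It would be a broadly useful cytoplasmic stain with no sign of being restricted to one tissue, and consistency across ten larvae from three cultures would make that a solid descriptive result.

Could the tissues be glowing on their own? Larvae do autofluoresce under 488 nm light, particularly in the cuticle, gut contents and granules in the fat body and Malpighian tubules. To mislead you, though, that background would have to rival the dye and form the same network in very different cell types. Cellular autofluorescence is usually dim and diffuse or granular, whereas BODIPY FL is bright, and a lipophilic conjugate at 500 nM should concentrate in membranes well above that level. Autofluorescence is therefore a poor explanation for what you describe. One unstained larva imaged at the same settings would document the background for your figure.

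A cytoplasmic network that spares the nucleus suggests internal membranes, most likely the endoplasmic reticulum and its sarcoplasmic counterpart in muscle, although naming the organelle would take colocalisation with a marker. Score the discs as positive but weaker. Their cells are small, tightly packed and have little cytoplasm, so the lower signal need not mean lower affinity. You can report reproducible, reticular labelling in all four tissues, strongest in muscle, fat body and salivary gland.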